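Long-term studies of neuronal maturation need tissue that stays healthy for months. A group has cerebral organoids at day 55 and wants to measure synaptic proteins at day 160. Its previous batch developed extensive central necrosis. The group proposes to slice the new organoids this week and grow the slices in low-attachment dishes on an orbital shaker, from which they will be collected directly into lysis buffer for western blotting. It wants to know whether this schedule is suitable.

Organoid slices that float for days can lose the ability to attach to coated glass. For outgrowth cultures, one therefore plates within 1–3 hours of cutting and tolerates a necrotic core. These slices, however, pass directly from suspension into lysis buffer and never need to adhere. The group should slice this week as proposed, since thinner tissue receives oxygen and nutrients more readily and suffers less necrosis. It should feed the slices as usual and harvest them at day 160. Postponing the cut would only add dead material to the lysates.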